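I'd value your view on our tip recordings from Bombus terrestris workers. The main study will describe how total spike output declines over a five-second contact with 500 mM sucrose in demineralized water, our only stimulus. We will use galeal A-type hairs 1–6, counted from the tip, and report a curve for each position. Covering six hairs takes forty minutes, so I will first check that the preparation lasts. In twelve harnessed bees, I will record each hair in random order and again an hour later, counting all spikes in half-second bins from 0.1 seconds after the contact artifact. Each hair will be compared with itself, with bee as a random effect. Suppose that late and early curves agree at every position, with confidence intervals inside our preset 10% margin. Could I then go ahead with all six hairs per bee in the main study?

Your check covers more time than the main study needs. The first round spans forty minutes and each repeat comes an hour later, so agreement shows that the hairs respond consistently well beyond the end of a normal session. Because the confidence intervals fall inside a preset margin, you also have positive evidence of stability, which a merely nonsignificant difference would not give you.

Could two effects be cancelling? Lingering adaptation would lower the second response, as would a failing preparation, so those would add together, and an hour is ample recovery from five seconds of sugar. Evaporation at the pipette tip could strengthen the stimulus, but it develops over seconds to minutes and has no particular reason to favour the late round. To conceal deterioration, it would have to compensate across the whole curve at all six positions, which is implausible.

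The recording method also suits your question. Sucrose in demineralized water conducts poorly, but countable, repeatable spikes in this pilot would show that your contact is adequate. More than one neuron may fire in a hair, which would matter if you were assigning spikes to cells, but you are reporting total output. Half-second bins will smooth over brief bursts while preserving a decline over seconds. You lose the first tenth of a second equally in every recording, so the curves simply describe the response from that point onward.

Differences between hairs and between bees are dealt with by comparing each hair with itself and accounting for the bee. Agreement at every position also rules out one fragile hair being hidden in an average. Some drift smaller than 10% could remain, but random order spreads it across positions, so it should not create a systematic difference between them.

Yes, with that result I would be confident going ahead with all six hairs per bee, keeping the same preparation and the random order you used in the pilot.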